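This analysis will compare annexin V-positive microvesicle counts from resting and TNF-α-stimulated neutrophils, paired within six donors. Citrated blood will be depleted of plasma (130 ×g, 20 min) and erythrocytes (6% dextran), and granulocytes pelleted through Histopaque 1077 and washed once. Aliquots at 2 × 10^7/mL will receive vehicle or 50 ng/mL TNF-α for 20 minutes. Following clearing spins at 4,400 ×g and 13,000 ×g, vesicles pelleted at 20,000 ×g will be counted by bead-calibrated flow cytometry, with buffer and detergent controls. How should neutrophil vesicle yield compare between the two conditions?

Annexin V reports exposed phosphatidylserine and does not identify the parent cell, so vesicles from residual platelets or erythrocytes will be counted along with those from neutrophils. To create a false difference, those contaminants would have to shed more vesicles in response to TNF-α. To hide a real one, they would have to supply most of the count.

Neither is likely in this preparation. The slow spin removes much of the platelet load with the plasma, most of the remainder stays above the Histopaque, and the wash reduces it further. Some erythrocytes will pellet with the granulocytes, but they shed little over 20 minutes. TNF-α is also a weak direct stimulus for either cell type, whereas neutrophils respond within minutes. Because both aliquots come from the same suspension, contaminants should add a similar background to each. That would slightly reduce the fold change while leaving the paired difference largely intact.

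TNF-α-stimulated neutrophils should therefore yield more annexin V-positive microvesicles than resting cells. A rise of roughly two- to a few-fold is plausible, although its size will depend on the donor and the cytometer's detection limit. Resting samples will give a measurable count, since neutrophils shed constitutively and isolation activates them slightly. Twenty minutes is too short for appreciable apoptosis, so an increase can be attributed to stimulated shedding.

Counts will be corrected for the buffer background and expressed as detergent-sensitive, annexin V-positive events per million input cells. Each donor's two values will be plotted as a linked pair, and log-transformed counts will be compared by paired t-test, with the geometric mean ratio and its 95% confidence interval reported. A ratio above one across most or all six donors, with an interval that excludes one, will be read as increased neutrophil microvesicle release in response to TNF-α.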